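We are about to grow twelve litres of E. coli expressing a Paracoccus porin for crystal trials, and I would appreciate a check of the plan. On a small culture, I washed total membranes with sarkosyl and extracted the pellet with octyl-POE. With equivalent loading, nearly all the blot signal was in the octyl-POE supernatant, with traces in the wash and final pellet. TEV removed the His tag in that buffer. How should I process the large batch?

Use the same two-step extraction. Sarkosyl becomes a concern when a recombinant porin stays in the pellet after the second detergent, in which case you would try untreated total membranes before suspecting its fold. Your protein moves into the octyl-POE supernatant, so it is not being stranded. The wash is removing inner membrane proteins at little cost.

Keep the pilot's detergent concentrations, times and temperatures, and scale the volumes with membrane mass so that the ratio of detergent to protein stays constant. Pellet the sarkosyl-insoluble material, homogenise it thoroughly in octyl-POE buffer, and ultracentrifuge after extraction. Save a little of each fraction to confirm recovery at the larger scale.

Capture the porin on nickel, wash and elute. You have already shown that TEV works in this detergent, so cleave with His-tagged enzyme while dialysing down the imidazole, and collect the flow-through from a second nickel pass. Finish with gel filtration into your crystallisation detergent. Check the oligomeric state and compare heated and unheated gel samples before setting drops.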